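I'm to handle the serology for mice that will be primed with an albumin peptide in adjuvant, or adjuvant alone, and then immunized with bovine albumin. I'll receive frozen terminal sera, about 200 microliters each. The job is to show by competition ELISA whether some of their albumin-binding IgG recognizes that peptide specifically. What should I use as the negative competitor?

An unrelated peptide is the natural choice, though that means trusting a comparison substance to be inactive, and an active one shifts the baseline. In priming experiments, such a peptide can reduce the later antibody response about threefold and flatter the test peptide.

For that to happen, it has to enter an animal whose response is still to develop. Mine will only meet thawed serum. The antibodies will already have been made, and nothing I put in a well can alter how much the mouse produced.

I'll use the ordinary method, then. I'll preincubate diluted serum with matching concentration series of the albumin peptide and an unrelated peptide of similar length, and measure binding to albumin. Dose-dependent inhibition by the albumin peptide alone will indicate specific recognition.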